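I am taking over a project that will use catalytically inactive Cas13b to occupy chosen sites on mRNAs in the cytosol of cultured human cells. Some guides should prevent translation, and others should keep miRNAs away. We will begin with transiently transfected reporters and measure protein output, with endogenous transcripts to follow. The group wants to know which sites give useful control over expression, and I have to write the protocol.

The choice that matters most is the guide promoter. Cas13b is routinely paired with U6, but that pairing gives weaker miRNA shielding and sometimes no translation block, even with a spacer that supports cleavage. I would end up rejecting sites that work. A modified U1 cassette does better with the very same protein.

For CasRx, U6 guides stay largely nuclear, while U1 guides are capped and arrive in the cytosol. That probably explains the Cas13b behaviour too, although a greater supply of intact guide is also possible. My protocol is the same in either case.

1. I take approximately 400 bp of human U1 promoter.
2. I make nucleotide +1 an adenosine.
3. I exchange the snRNA body for a 30-nucleotide spacer plus direct repeat, deleting stem-loop 4 and the Sm site so that the guide carries no re-import signal.
4. I leave the native downstream region and 3′ box intact.
5. I aim spacers at the start codon for blocking, or across the miRNA site for shielding.
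6. I co-transfect export-tagged, inactive PspCas13b and the reporter, and compare replicate wells with a non-targeting U1 guide.

If I inspect the guide RNA, I should expect less uniform ends, and very little guide in cells lacking Cas13.

The blocking advantage is established on reporters, so the endogenous phase needs its own check. There I will express one spacer from both U1 and U6 at matched doses, give each a non-targeting control, and measure the target protein in replicate. Two failures would be inconclusive and would send me back to the spacer and Cas13b expression. A clearly effective U6 guide that equals or beats U1 can stay. If U1 comes out ahead, I will adopt it without claiming a mechanism. For the reporters, I will start cloning into U1 now.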